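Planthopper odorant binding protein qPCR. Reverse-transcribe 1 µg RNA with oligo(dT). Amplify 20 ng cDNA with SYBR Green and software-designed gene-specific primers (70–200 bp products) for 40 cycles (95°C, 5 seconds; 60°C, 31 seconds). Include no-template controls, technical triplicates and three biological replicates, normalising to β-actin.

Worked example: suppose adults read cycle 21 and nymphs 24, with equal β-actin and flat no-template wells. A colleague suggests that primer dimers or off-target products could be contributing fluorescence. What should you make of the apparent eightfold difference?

With equal β-actin, a three-cycle gap corresponds to eightfold at perfect doubling, or about sevenfold at 90% efficiency. Both readings are comfortably within the usual quantitative range, and threshold is crossed before reagents become limiting.

SYBR Green does report primer dimers, but the no-template wells stay flat through cycle 40, sixteen cycles beyond the nymph signal. At comparable efficiency, that puts template-independent products roughly 65,000-fold lower, far too little to matter.

Off-target products from cDNA would not appear in those controls. To create the whole difference, however, one would have to supply about seven-eighths of the adult signal, making it abundant, efficiently amplified and itself enriched in adults. That is unlikely with gene-specific primers annealing at 60°C. Even a 10% contribution would shift the reading by only about 0.15 cycle. A melt curve would be a cheap confirmation, but nothing here suggests a second product.

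The difference should be read as real: adults contain roughly seven to eight times as much of this transcript as nymphs, relative to β-actin.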